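Dear colleague,

Seeing mouse melanoma cells grow slowly under a respiratory inhibitor, you might assume respiration was blocked. At a dose borrowed from human cells, it may continue. Some inhibitors transfer well and others badly, possibly through species differences in their binding sites.

Similarly, coated beads that stay dispersed in short-chain polymer may seem impossible to clump. But doses scaled from long chains are far too low, perhaps because short chains enter the coating. Both times, an imported dose gets mistaken for an equivalent treatment.

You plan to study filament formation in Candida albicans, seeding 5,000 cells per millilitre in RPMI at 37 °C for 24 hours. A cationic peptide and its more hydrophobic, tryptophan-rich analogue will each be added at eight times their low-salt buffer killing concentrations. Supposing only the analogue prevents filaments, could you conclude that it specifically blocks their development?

Your comparison rests on a shared scaling factor, and such factors preserve the habits of whatever they were fitted to. Yours reflects salt-sensitive peptides. As with the inhibitors, it may suit just one compound, though here the likely error is an excess. You could mistake complete growth arrest for a developmental effect.

What little evidence we have shows that a tryptophan-rich analogue can inhibit dilute cultures at its buffer killing concentration, although its less hydrophobic partner needs around thirty times its own. Salt tolerance is probably part of the reason. Please determine separately what reduces metabolism by 90% in your cultures, then score filaments at a quarter to a half of each value. Let the analogue's dose drop below its buffer figure if necessary, and claim specificity only if cells still multiply with intact membranes.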